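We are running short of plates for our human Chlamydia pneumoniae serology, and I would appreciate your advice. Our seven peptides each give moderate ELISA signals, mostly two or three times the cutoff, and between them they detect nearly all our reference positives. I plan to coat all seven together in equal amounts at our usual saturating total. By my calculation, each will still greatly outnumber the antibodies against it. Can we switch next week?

Please test it first. Despite excess antigen, pooled peptides typically give less signal than a serum's best peptide alone, probably because two-armed binding becomes rarer. Strong peptides tolerate this, but moderate ones like yours could lose twenty percentage points of sensitivity or more. Try smaller pools of your strongest peptides, although results with these vary between labs. Run each pool beside separate wells on the same sera, including weak reactors, and set its own cutoff from negatives. Compare sensitivity at matched specificity. If too many positives disappear, keep separate wells or find stronger epitopes.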